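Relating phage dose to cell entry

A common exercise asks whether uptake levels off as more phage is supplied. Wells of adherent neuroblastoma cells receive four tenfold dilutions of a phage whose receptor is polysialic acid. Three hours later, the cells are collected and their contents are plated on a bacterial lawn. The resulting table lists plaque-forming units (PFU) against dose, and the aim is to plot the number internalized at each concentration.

Such counts arise from two populations, because a lysate mixes phage released from vesicles with phage that merely clung to the membrane. The second can dominate. If outside particles are a hundred times more numerous, removing 99% still doubles the answer.

Harsh treatments work poorly because the capsid is often sturdier than the cell. Low pH can distort cells before it frees all the phage, and proteolysis gives incomplete inactivation.

Dissolved receptor offers a gentler route by competing for the phage. Following two rinses in medium, apply 1 mg/mL polysialic acid in medium for five minutes at 37 °C, for three fresh applications in all. Rinse five times in PBS, then detach and wash the cells. At every dose, lyse one sample and leave its otherwise identical partner intact. Plot lysed PFU minus unlysed PFU.

A large unlysed count makes that point unreliable and calls for more competitor or further applications. Since experience is limited to one phage and cell line, verify with fluorescent phage that the surface clears while vesicles stay labeled.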